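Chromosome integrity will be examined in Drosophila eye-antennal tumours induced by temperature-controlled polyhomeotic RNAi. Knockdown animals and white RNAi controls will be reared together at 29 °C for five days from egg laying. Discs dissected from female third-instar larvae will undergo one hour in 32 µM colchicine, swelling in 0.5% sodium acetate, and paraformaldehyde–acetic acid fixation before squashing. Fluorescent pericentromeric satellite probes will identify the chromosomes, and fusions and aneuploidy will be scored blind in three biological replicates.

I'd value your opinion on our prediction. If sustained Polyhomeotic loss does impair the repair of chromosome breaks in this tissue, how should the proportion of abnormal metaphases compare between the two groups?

Breaks that persist or are joined incorrectly can produce fused chromosomes, which may then missegregate and cause aneuploidy. Five days of knockdown spans many disc cell divisions, allowing these errors to accumulate. Colchicine collects metaphases for scoring, and the satellite probes identify which chromosomes are fused, gained or lost. Both groups share the temperature, RNAi induction and preparation, so background damage and squashing artefacts should affect them similarly, and blind scoring protects the comparison.

Could using only females distort the effect? That would require Polyhomeotic's role in repair to depend strongly on sex, and there is no particular reason to expect this in the eye-antennal disc. Although polyhomeotic is X-linked, RNAi targets transcripts from both copies. Both groups are female, so sex cannot create a difference between them, and the uniform XX karyotype simplifies scoring.

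If your hypothesis is right, the polyhomeotic knockdown tumours should show a higher proportion of abnormal metaphases, with more fusions and aneuploidy, while the white RNAi controls remain at a low background level.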